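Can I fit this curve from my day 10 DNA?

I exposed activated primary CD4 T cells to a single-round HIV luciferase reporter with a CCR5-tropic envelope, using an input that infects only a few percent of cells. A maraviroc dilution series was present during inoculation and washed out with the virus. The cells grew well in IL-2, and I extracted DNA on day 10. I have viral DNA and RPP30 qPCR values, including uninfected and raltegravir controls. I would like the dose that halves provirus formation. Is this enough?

Divide viral copies per cell at each dose by the vehicle value from the same donor, and fit those day 10 ratios. Your existing samples are suitable.

Late DNA becomes misleading when a drug changes how strongly the resulting proviruses are expressed, as LEDGINs can. In dividing primary T cells, expressing cells appear to be outgrown, so controls lose copies while cultures with silenced proviruses keep them. Maraviroc, however, blocks entry at CCR5, and you washed it out. Virus that gets through integrates and expresses as usual. With so few cells infected, nearly all infected cells carry one provirus, and any later loss should remove about the same fraction at every dose. That fraction cancels in your ratio.

The full analysis goes as follows.

1. Check that the uninfected wells are negative and that your samples fall within the standard curve. Mark anything below the quantification limit instead of entering it as zero.
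2. Check that a fully inhibitory raltegravir dose leaves little signal compared with vehicle. This confirms that unintegrated DNA and plasmid carryover contribute little after ten days of growth.
3. Calculate copies per cell as 2 × viral copies / RPP30 copies, averaging technical replicates first.
4. Calculate the remaining fraction, F(d) = copies per cell at dose d / copies per cell with vehicle.
5. Fit F against log concentration with a four-parameter logistic model, and read off the dose where F is 0.5. Make sure your dilutions extend on both sides of it.
6. Fit each donor separately, then summarize the estimates with a geometric mean and an interval.

Describe the result as reduced provirus formation through entry blockade, and label the absolute copy numbers as day 10 values. You do not need to repeat the experiment with an earlier harvest.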